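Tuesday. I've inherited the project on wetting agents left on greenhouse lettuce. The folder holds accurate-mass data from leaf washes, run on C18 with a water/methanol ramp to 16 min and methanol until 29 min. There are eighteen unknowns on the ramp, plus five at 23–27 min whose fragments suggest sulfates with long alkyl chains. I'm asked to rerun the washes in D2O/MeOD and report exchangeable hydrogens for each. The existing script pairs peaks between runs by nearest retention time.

I can probably trust that script on the ramp, starting at ±0.4 min. The five late compounds worry me, though. They seem to have polar heads and long greasy tails, and they elute in the hold. Such surfactants can come out up to around ten minutes earlier in deuterated solvent, squeezed into sharper peaks near the ramp's end. The script would call them absent or choose the wrong partners.

So I'll start both MS/MS acquisition and matching at 14 min for everything in the hold, and continue to 28 min, since some may not budge. My first place to look is 16–19 min. I'll use an inclusion list because signals tend to halve, and I'll require accurate mass, corresponding fragments and homologues moving consistently before I accept a pair.

Will our column behave this way? The evidence is narrow, so I'll run late surfactant standards in both eluents before tightening anything. If a peak goes missing, I'll go back through the earlier full scans before adding run time.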